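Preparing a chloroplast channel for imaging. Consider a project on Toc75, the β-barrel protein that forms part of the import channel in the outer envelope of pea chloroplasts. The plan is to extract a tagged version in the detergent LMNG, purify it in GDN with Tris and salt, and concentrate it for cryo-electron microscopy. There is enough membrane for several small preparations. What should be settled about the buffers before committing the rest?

Begin by making your usual preparation and finding out what it contains. Concentrate it as you would for imaging and run blue-native PAGE, which sorts intact assemblies by size. A clean denaturing gel is insufficient, because single and paired molecules generally give the same bands once pulled apart.

The reason to look comes from a relative. Toc75 belongs to the same family as Sam50, the core of the mitochondrial SAM complex. SAM from the fungus Thermothelomyces thermophilus forms artificial dimers during detergent purification, and 200 mM arginine, present from extraction through affinity elution, shifts it toward single complexes. That benefit has not been established for Toc75. If Toc75 pairs up similarly, though, you could solve the structure of a purification artifact.

1. If the native gel shows mostly intact single copies, keep your buffers.
2. If it shows unwanted dimers, divide one membrane batch into three. Purify one portion without additive, one with 200 mM arginine and one with 200 mM extra NaCl. Keep the additives present from extraction through affinity elution, and match the pH after adding them.
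3. Compare the concentrated products on one native gel. Choose arginine if it alone helps. If salt does equally well, either will serve.
4. If neither helps, try other detergents or nanodiscs, which hold the protein in a small patch of lipid bilayer. You can also screen for additives that delay aggregation while heating from 20 to 95 °C at 1 °C per minute, with buffer and water controls. Delayed aggregation is not a proven guide to fewer dimers, so test each hit in a purification.
5. After size exclusion and concentration, confirm that the protein is intact by SDS-PAGE and repeat the native gel. Should dimers reappear once an additive is removed, try retaining it in every buffer.

When intact single copies predominate, commit the remaining membranes to that condition and prepare grids.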